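Someone counting tumour cells in blood would naturally assume that antibodies covering nearly every form of the marker cytokeratin catch nearly every cell. I read that directly labelled cocktails actually miss most cells with little marker. Breadth doesn't supply brightness, but a second antibody layer helps.

My yeast reading was similar. Restored wall chitin makes cells sensitive to calcofluor, but a moderate dose on rich medium overlooks partial restoration. Buffered synthetic medium exposes it, possibly by increasing chitin. Raising the dose instead can produce false positives.

In both, real but modest responses fall beneath the test's floor.

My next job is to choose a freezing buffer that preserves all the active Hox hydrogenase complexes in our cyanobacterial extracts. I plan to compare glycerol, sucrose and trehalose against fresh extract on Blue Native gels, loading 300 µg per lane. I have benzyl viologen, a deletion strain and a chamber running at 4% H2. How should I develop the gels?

I'm asking one test to report on several unequal responders, and it can't register the loss of something it never showed. Complexes needing plenty of hydrogen would be my dim tumour cells. Chamber gas can hide even a major Hox form, though the mechanism is unresolved, so I might approve a buffer that ruins it.

Unlike the yeast workers, I should raise the input itself, while borrowing their care over specificity by running the deletion strain. I'll seal the gel in anoxic 1 mM benzyl viologen, flush with 100% H2 at the vented station, and keep it under that gas until the band count stops rising. That gel will choose the buffer, and a matched one in chamber gas will be only a comparison.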